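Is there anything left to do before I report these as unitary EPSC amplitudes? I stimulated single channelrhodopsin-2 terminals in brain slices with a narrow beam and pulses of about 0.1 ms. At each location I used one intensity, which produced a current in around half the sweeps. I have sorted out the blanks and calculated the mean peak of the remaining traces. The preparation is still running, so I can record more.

Reporting those means could make your synapses look less than half as strong as they are. A terminal that light has only just activated may release about one vesicle, where a normal incoming spike would release several. Sorting out blanks cannot correct that, because the successes themselves are small. Look at your existing traces for long, scattered delays and peaks resembling minis.

One intensity cannot settle the matter, so record again as follows.

1. At each isolated location, run a ladder of energies (power × pulse length), beginning with no response and acquiring 80–100 traces per rung.
2. Keep the detection window open for 10 ms or more. Graph the proportion of blanks, the peak of successes, the onset delay and its standard deviation on separate axes.
3. Fit a sigmoid to the all-trace mean versus energy, and express energy relative to half recruitment when pooling. Do not carry a raw setting between terminals, whose sensitivities can differ more than tenfold.
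4. Most importantly, report amplitude only from the plateau. Use the lowest rung where neither peaks nor blanks change further and onsets cluster closely. A 1–2 ms delay, 0.1–0.2 ms jitter and something like 15% blanks would be reasonable, depending on the synapse.
5. Accept growth leading into that plateau, but question any additional step above it.
6. Demonstrate a single input by position. Keep the beam near 10 µm and displace it 2 µm at a time at the measurement energy. The current should be lost within about a beam width. Overdriving saturates the center and reaches neighbors.
7. Benchmark against minis and electrical stimulation, then confirm that TTX eliminates the response. TTX sensitivity alone does not guarantee normal release.

Support for this effect comes mainly from one synapse type, with mixed results elsewhere. It may not extend to somatic or distant axonal illumination, or to recordings with potassium channel blockers. Your ladders will show whether your original values need replacing.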